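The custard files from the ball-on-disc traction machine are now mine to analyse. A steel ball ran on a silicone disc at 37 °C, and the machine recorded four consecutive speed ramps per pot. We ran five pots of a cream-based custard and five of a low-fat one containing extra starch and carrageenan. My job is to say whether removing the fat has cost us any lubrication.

Each ramp shears the custard that the next one measures, so I have four successive states per pot. The starchier custard may lose friction faster as it breaks down, and dropping ramp 1 as running-in could then hide its initial disadvantage. At each speed, I will average ramp 1 over the five pots, repeat that separately for ramps 2 to 4, and compare the custards at matching ramp numbers. I cannot assume that custard behaves this way, so I will check whether the drop recurs in every fresh pot.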